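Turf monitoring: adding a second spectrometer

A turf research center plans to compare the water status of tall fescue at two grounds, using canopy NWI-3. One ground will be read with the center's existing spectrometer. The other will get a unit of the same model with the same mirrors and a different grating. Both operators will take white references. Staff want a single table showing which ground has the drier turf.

Read the same turf plots simultaneously with both units before putting their values in one table. In wheat, configurations differing in both mirrors and grating give offset NWI-3 values. That has been reported only in passing, and it isn't established for turf or for a grating change alone, so test your own pair. Any offset would look like a difference between grounds, and white referencing can't be relied on to remove it.

Include well watered and dry turf. Have each operator use the panel, sensor height, field of view and processing intended for their own ground. From each reflectance spectrum, compute (R970 − R880)/(R970 + R880), then subtract the existing unit's value from the second unit's, plot by plot. Compare these differences with the smallest contrast between grounds that would matter to you. Instruments can correlate well and repeat closely while still disagreeing.

Where a consistent gap matters, first try subtracting its mean from the second unit's values. Where the gap changes with the index, try a fitted line to convert them to the existing unit's scale.

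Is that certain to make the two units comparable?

No. Correction is workable for systematic differences, but it won't repair erratic ones, and it may not hold in another season. Test it on plots that played no part in the fit, preferably from another day, and carry the error that remains into the comparison of grounds. Repeat the check before reusing it next season, and run a separate one for any other index.

If the paired differences are negligible, build the table from the raw values. If they are systematic, build it from corrected and verified values. If they are large and erratic, or no pairing is possible, keep a table for each ground and state that the difference between grounds is confounded with the instrument.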